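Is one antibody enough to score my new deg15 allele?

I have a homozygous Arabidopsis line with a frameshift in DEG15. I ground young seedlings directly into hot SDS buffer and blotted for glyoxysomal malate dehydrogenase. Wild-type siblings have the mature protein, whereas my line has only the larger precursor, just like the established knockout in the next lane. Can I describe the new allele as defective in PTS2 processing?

Yes, that is the standard interpretation, and it is sound here.

This protein is an unreliable reporter in a different setting, when its precursor is incubated with an enzyme preparation in vitro. Various proteases can then trim it to the mature size, so demonstrating specific activity takes thiolase and citrate synthase precursors as well.

You put seedlings straight into denaturing buffer, which means your bands record what happened in living cells. There, removal of this presequence requires DEG15, as your established knockout illustrates. You do not need extra substrates to interpret the result.

Repeat the blot with independently grown seedlings of matching age, keeping the siblings and the reference knockout on the same membrane. Show a loading control and size markers, and run the gel far enough to separate the two forms cleanly. Then report that the allele impairs PTS2 processing, as judged by accumulation of the malate dehydrogenase precursor. As with any new mutant, a rescue construct or an allelism cross will tie the phenotype firmly to your frameshift.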